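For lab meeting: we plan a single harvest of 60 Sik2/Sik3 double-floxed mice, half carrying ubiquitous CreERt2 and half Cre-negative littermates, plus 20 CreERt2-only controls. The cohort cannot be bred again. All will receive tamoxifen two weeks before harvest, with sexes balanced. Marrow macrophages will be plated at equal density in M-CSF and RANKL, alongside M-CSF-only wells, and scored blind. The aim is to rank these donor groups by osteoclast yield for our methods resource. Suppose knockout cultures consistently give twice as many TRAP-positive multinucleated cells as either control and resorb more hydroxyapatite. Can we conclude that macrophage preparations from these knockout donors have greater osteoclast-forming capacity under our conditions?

The claim to be tested concerns macrophage preparations from particular donors, compared under one set of culture conditions. The relevant risks are therefore those that could produce a twofold difference without those preparations actually forming more osteoclasts.

Tamoxifen affects bone, and activated CreERt2 can disturb hematopoietic cells. However, every mouse receives tamoxifen, and the knockouts exceed both the floxed littermates and the CreERt2-only animals, so neither the drug nor Cre alone explains the ranking. Balanced sexes, equal plating density and blind scoring address the obvious sampling and counting biases. With groups of 30, 30 and 20 donors, a consistent doubling is also unlikely to reflect a few unusual animals.

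The readout comes next. TRAP staining and multinucleation alone do not establish function, and counts can rise when cells fuse into more numerous but smaller units. Greater hydroxyapatite resorption shows that the higher count comes with more total resorptive activity, while the M-CSF-only wells provide the baseline without added RANKL.

The most substantial concern is that deletion is ubiquitous. SIK2 and SIK3 restrain signaling downstream of the PTH receptor in osteoblasts and osteocytes, so two weeks without them could raise RANKL and alter the marrow before harvest. Equal numbers of plated macrophages might then contain more responsive or already primed precursors, or cells that proliferate faster. This would undermine a claim that the kinases act within macrophages to limit differentiation. Here, though, each possibility is simply a way for a preparation to have greater osteoclast-forming capacity, and the ranking holds whichever applies. Incomplete deletion would likewise leave the observed donor comparison intact. Although the cohort is irreplaceable, the stated aim needs no additional arm.

Given the supposed results, there is little risk in concluding that preparations from these knockout donors have greater osteoclast-forming capacity under the conditions tested, and the harvest can proceed as planned.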